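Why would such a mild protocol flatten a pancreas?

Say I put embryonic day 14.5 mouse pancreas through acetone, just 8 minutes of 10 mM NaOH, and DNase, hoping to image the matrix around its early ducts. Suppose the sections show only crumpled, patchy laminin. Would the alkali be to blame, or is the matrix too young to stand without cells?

That protocol does flatten embryonic mouse pancreas and fragment its basement membranes, but the cause is unresolved. Immature matrix is plausible, as is damage from the processing, and your sections could not single out NaOH or lost cell support.

The remedy is established regardless. Crosslinking beforehand with the carbodiimide EDC holds the structure together without preventing cell removal. Swirl the organs in 5 mM EDC in 0.1 M MES, pH 4.7, at room temperature for 5 minutes, rinse them in water, and only then start the acetone.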